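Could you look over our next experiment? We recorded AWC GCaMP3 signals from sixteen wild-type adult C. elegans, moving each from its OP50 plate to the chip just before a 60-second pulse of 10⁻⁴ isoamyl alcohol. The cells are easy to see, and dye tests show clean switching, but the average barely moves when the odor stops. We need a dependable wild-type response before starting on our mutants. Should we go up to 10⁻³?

Keep the concentration and take the worms off food first. A flat mean is what I would predict for adults fresh from OP50. Being fed can silence the detectable removal response, and tenfold more odor is unlikely to restore it.

Not every lab finds the same dependence, so test it on your rig. In one session, interleave freshly picked worms with worms held on unseeded agar. A rise in the starved animals confirms both the sensor and the delivery.

There is no established minimum wait. Compare 0, 15, 30, 60 and 120 minutes, using ten or more different worms at each, and keep the earliest time that works consistently. Include the minutes spent in the chip.

Express each trace as (F − F₀)/F₀ using a fixed baseline window. Inspect individual peaks as well as the mean, against buffer-only switches at matching times, so that noise and spontaneous transients aren't counted as responses.

Then test every genotype both fed and starved, with matched timing. Otherwise, a mutant that has lost feeding-state control could simply look more sensitive to odor.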